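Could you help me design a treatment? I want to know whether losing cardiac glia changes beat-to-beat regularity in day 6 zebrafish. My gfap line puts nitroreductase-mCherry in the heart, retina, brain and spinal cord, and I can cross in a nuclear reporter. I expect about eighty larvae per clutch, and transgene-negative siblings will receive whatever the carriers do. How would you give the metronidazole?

The familiar worry is that metronidazole itself disturbs the heartbeat, but your treated non-carriers will reveal that.

They can't help with the fact that your genetic switch is installed in several places at once. When a trigger is supplied to the whole system, every copy can fire, and you can't tell which produced the outcome. You can sometimes recover the distinction by introducing the trigger where it will pass the intended site first.

For you, drug in the dish would threaten the neural circuits that regulate the heart as well as the glia within it. You could report an irregular beat as a local glial effect when it began in the brain.

I'd inject into the caudal vein, which drains to the heart. This can remove cardiac glia while leaving no detectable deficit in retinal cells carrying the same construct. On paper the drug ends up about a hundredfold diluted, but the heart probably encounters it before that happens. And although it can cross into nervous tissue, the amount arriving may be too small to ablate.

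Cross in the nuclear reporter, then try a range of doses during days 3 to 5, comparing one injection with daily ones. Start with about eight larvae per group, including injected vehicle controls. On day 6, count cardiac cells and measure heart and retinal mCherry, keeping the mildest schedule that depletes the heart. Look at the brain and cord as well, since the retina can't vouch for them, and confirm any rhythm change by laser ablation with its own control.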